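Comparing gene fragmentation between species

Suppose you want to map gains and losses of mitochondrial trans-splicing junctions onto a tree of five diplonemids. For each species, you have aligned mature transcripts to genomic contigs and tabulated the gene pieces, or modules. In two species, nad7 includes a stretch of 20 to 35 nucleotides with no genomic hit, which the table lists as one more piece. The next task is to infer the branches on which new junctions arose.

Check those pieces first, because each false module adds a false junction to the tree. Dense A-to-I and C-to-U editing at module ends stops aligners early, leaving part of an ordinary module unmatched. In transcript orientation, extend both neighbouring modules into their genomic flanks without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. If the extensions cover the stretch, enlarge those modules and delete the extra piece. Otherwise, search all genomic data with the same tolerance, and score the region as unknown until its source is found.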